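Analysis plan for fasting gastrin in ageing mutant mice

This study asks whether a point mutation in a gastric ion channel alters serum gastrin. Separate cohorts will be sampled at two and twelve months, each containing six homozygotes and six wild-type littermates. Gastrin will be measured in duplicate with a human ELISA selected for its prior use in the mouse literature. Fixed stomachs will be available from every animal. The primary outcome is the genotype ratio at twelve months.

Interpretation will depend on first showing that the kit distinguishes mice with known high gastrin from normal mice. Prior publication and acceptable calibration do not establish this. Such failure is only sparsely documented and its cause is unsettled, but it would make a real effect look like none.

Samples. Fasting time will be identical for all animals. Blood will be chilled at once and separated cold, and serum will be held at −80 °C with one aliquot reserved unthawed.

Biological controls. We will obtain sera from four mice of an established hypergastrinaemic line and four matched normal mice. If these are unavailable, we will use sustained, strong proton pump inhibition with verified acid suppression.

Plate. Study sera will occupy 48 wells. Standards with blanks, biological controls, and spikes with dilutions will each occupy 16. High mouse serum will be serially diluted into the normal range to examine whether twofold steps are resolved there.

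Acceptance. Before genotypes are decoded, we will calculate exp(mean ln positive − mean ln normal) and its back-transformed 95% Welch interval. The interval must lie clearly above one, and the estimate must approximate the elevation expected for the control model, recorded in advance. Absent or strongly compressed separation will render the run uninformative regardless of spike recovery or linearity, neither of which proves that mouse gastrin is being measured. Reserved aliquots will then be tested by a mouse-validated radioimmunoassay.

Comparison. After acceptance, the same calculation will compare genotypes within each age, since an effect may appear only in older animals. Without positive controls, we will neither claim unchanged gastrin nor use an interval to rule out an effect.

Physiological check. Parietal cells will be counted per gland at matched anatomical sites. Reduced counts alongside apparently normal gastrin will trigger measurement with a second assay.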